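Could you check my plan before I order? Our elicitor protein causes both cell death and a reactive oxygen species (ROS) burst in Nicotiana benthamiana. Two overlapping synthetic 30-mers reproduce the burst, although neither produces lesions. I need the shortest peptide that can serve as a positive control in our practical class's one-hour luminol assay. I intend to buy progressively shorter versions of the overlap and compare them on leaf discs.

A hasty verdict would reject these peptides for lacking lesions and send you into needless cloning. Free peptides can mislead when you map cell death, because a nonlethal segment may kill once fused to a carrier. Your class measures only ROS, which your peptides already trigger, so order the series. Test each at 1 µM, retest negatives at 10 µM, and compare half-maximal concentrations, including a solvent control and an active 30-mer. Choose the shortest that stays potent, and label it as a free peptide for ROS at the tested dose.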